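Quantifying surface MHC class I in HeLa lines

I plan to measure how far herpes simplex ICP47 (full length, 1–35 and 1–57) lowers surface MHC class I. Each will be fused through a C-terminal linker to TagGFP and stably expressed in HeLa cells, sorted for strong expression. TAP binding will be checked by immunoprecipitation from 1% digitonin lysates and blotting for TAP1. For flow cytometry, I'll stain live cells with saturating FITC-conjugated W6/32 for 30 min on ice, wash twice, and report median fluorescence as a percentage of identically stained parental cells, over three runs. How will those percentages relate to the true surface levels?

A flow cytometer assigns light to a channel by wavelength, and TagGFP and FITC are both excited at 488 nm and collected in the same green channel. Your ICP47 lines will therefore report antibody fluorescence plus TagGFP fluorescence, while the parental cells have no TagGFP contribution.

The percentages will overestimate surface class I, probably substantially because you sorted for strong expression. For illustration, a line retaining 10% of its class I would read as 70% if its TagGFP signal were 60% of the parental staining. Values above 100% are possible, and differences in fusion abundance could scramble the ranking of the constructs. These spectra are too similar for reliable conventional compensation.

TagGFP itself is unlikely to bind TAP or appreciably change class I, and a TagGFP-only line would check this in both assays. The necessary change is to use W6/32 conjugated to allophycocyanin or Alexa Fluor 647. Subtract each line's background in that channel, normalise to parental cells, and use the green channel to compare constructs at matched expression.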